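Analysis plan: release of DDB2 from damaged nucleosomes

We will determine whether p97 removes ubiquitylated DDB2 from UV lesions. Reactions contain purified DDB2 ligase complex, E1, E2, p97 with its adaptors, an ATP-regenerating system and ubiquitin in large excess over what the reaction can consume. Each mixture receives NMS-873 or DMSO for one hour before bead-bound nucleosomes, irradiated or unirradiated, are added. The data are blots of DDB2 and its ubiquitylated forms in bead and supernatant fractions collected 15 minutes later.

The inhibitor will be interpreted in the ordinary way, as a block to extraction. In cells, pretreatment with a p97 or proteasome inhibitor can suppress an induced burst of ubiquitylation, probably by tying up free ubiquitin beforehand. A protein can then accumulate on chromatin while being less modified. Reports of this vary between laboratories. Our reactions contain far more ubiquitin than they can use, so that shortage cannot arise and the preincubation stays.

1. For each fraction, we will quantify total and ubiquitylated DDB2, correcting for the proportion loaded.
2. We will calculate release as ubiquitylated DDB2 in the supernatant divided by the sum in supernatant and beads.
3. We will compare release between NMS-873 and DMSO, paired within independent preparations. Unirradiated nucleosomes will show how much binding and modification is independent of damage.
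4. As a routine check on recovery and conjugate formation, we will compare the summed fractions across treatments.

Lower release with NMS-873, together with more conjugates on the beads, will be read as evidence of p97-dependent extraction.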